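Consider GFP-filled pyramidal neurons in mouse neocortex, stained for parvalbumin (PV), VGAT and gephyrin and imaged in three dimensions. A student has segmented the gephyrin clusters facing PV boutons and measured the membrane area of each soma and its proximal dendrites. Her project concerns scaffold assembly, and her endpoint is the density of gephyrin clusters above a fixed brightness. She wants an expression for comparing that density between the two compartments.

The usual approach counts gephyrin puncta opposite PV boutons, and its flaw appears when those puncta stand in for all PV synapses. Gephyrin is undetectable at roughly a fifth to a third of them on somata and a tenth on dendrites, so a synapse census needs a receptor marker. Here, however, the endpoint is the scaffold cluster itself.

Let a compartment of area A receive N PV synapses, of which a fraction g assemble a cluster above the chosen brightness. Imaging also produces F chance appositions, so the raw count is C = gN + F.

Recovering N would require knowing g. The student wants gN/A, which follows directly:

cluster density = (C − F)/A.

A synapse without a qualifying cluster correctly contributes zero, and any difference in g between compartments belongs to the result.

She should therefore count gephyrin as usual. She can estimate F by shifting the gephyrin channel, calculate both densities, and divide somatic by dendritic density for each cell. After checking that nearby thresholds give the same conclusion, she can report this as the ratio of PV-apposed gephyrin cluster densities.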